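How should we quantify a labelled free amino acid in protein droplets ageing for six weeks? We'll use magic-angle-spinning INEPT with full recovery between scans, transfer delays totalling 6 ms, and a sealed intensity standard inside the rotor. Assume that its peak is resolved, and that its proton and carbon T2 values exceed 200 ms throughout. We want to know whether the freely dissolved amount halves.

Spectrometer drift would worry most people, but your standard takes care of it. You are also comparing intensities in a changing medium, where better detection can masquerade as more material. The protein's own INEPT signal can rise and sharpen over weeks despite accumulated solid, probably because its remaining liquid fraction tumbles faster. Reports of that are mixed, so anyone quantifying the protein should check it against a separate cross-polarization curve.

For faster motion to add area, though, relaxation must be removing appreciable signal to begin with. With 6 ms of transfer and T2 values above 200 ms, your amino acid loses at most about 3%. Recovering all of that could not conceal a halving.

Ordinary integration is therefore right. Keep the settings fixed, divide the peak's area by the standard's, and express each ratio relative to the first time point.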